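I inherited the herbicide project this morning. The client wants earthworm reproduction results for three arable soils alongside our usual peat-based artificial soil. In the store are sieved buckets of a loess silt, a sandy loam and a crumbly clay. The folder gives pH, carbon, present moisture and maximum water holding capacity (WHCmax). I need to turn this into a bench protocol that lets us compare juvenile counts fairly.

What the folder lacks is how tightly each soil holds its water, and that is what the worms experience. Our habitual 40–60% of WHCmax is fine for artificial soil, yet even the top of that range could leave the clay somewhere around −1,600 hPa. I would be testing drought along with herbicide. I need one matric potential throughout, and squeezing a handful won't establish it.

First I'll pack three cores per soil just like the test jars and determine dry bulk density. After saturation, they go on the suction table and pressure plate, to be weighed at equilibrium at several steps from pF 0 through at least 2.5 (pF being log10 of suction in hPa).

Then I'll fit volumetric content to suction h by least squares: θ = θr + (θs − θr)/[1 + (αh)^n]^(1 − 1/n). That estimates residual content θr, saturated content θs and the shape terms α and n. The crumbly clay might require a weighted sum of two curves.

My reference is whatever pF the artificial soil has at 55% of WHCmax, presumably near 1.6, or −40 hPa. Each soil's θ at that point gives w = θ × water density/dry bulk density. The addition is dry mass × (w − present gravimetric moisture), and the herbicide solution counts toward it. If that lands at 65–80% of WHCmax, I'll keep it and explain why in the report.

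Stirring soil that wet would compact it, so the herbicide goes in while it is just damp, and each jar gets its remaining water separately. On day two I'll check water content and suction in spare jars without worms, then keep water content within 10% of target.

Nobody has shown that pF 1.6 is optimal, so comparable breeding in the controls will be my check. Carbon and pH may still shift toxicity.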